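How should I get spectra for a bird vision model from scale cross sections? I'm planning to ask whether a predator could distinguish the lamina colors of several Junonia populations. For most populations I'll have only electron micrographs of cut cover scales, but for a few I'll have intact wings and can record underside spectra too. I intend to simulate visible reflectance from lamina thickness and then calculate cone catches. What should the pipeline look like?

Cone catches depend on where the peaks fall, so validate those positions first. In Junonia and Precis cover scales, underside peaks and troughs can be about 60 nm to the red of an ideal film built from sectioned thickness. Equivalently, thickness fitted from spectra comes out about 20 nm greater. Results are mixed across labs, so don't just add those numbers.

1. Measure a known reference film with both the spectrometer and the electron microscope. Fix any measurement error before continuing.
2. On your intact wings, choose several evenly colored patches of different hues. Record underside spectra and section scales from each.
3. Tilt the stage until the lamina's visible face changes from upper to lower at the measurement site. Take at least twelve readings across at least three scales per patch.
4. Simulate a film in air with index 1.56. Average over the thickness distribution and illumination cone, which is 0–30° for NA 0.5. This and the previous step are workable choices, not demonstrably the best ones.
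5. Compare mean measured and simulated peak and trough positions. Small differences scattered around zero call for no correction.
6. If the differences consistently go one way, even within overlapping error bands, fit a wavelength or thickness offset, setting some patches aside. This is the first fix to try, but its accuracy hasn't been established.
7. Predict the patches you set aside, with and without the offset.

The cause remains open. Complex scale optics could be responsible, as could sections that read thin, perhaps together with too low an index. These steps can't separate those possibilities, so report both thickness estimates if they conflict. The effect is known for single laminae of about 100–250 nm in visible light, so a bird's ultraviolet channel needs its own comparison.

Feed corrected spectra into the vision model if they win in step 7. Otherwise, use the uncorrected ones.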